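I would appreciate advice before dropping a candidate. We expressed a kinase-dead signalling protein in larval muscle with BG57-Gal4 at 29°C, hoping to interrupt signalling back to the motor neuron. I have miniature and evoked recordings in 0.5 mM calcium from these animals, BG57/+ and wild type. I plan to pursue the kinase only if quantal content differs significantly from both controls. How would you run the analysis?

Make BG57/+ the deciding comparison. A warm-reared muscle driver can shrink miniatures and raise release on its own, so blocking that compensation could leave quantal content looking wild type. Your rule would reject exactly the candidate you want.

Calculate mean evoked amplitude over mean miniature amplitude per junction. Compare BG57/+ with wild type, since the offset is not widely established, then test your construct against BG57/+. Repeat any deficit at 25°C, confirming expression, because heat plus impaired receptors can weaken compensation regardless of your kinase.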